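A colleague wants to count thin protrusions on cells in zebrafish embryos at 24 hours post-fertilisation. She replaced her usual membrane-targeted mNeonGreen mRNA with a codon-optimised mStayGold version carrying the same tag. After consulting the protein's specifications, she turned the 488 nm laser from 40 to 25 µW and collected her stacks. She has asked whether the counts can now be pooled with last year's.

Most people would likewise turn the laser down, but purified-protein values overpromise here, and underexposure hides thin protrusions. In such embryos mStayGold only equals mNeonGreen, mBaoJin is dimmer, and StayGold-E138D is half as bright, so even cautious estimates can fall twofold short. Their strength is resisting bleaching. She should reimage at 40 µW before pooling. To verify this approximate setting, she should co-inject equally tagged mScarlet3 with each construct, compare background-subtracted green/red ratios at identical settings, and divide 40 µW by mStayGold's mean ratio relative to mNeonGreen's.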